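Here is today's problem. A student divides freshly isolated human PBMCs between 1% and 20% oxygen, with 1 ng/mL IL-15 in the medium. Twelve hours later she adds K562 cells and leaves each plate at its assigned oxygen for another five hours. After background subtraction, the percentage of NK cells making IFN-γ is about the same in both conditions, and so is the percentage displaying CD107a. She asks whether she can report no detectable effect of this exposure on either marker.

You would be right to question matching responses after a week in IL-15. Over that time, normoxic NK cells divide and lose cytokine output, which can hide or reverse an earlier hypoxic deficit. But look at her clock. Her experiment ended after seventeen hours, before resting NK cells begin dividing, so proliferation cannot have pulled down her control. She should make the ordinary paired comparison across donors, show both arms with a confidence interval for the difference, and report that this short exposure had no detectable effect on the two markers.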